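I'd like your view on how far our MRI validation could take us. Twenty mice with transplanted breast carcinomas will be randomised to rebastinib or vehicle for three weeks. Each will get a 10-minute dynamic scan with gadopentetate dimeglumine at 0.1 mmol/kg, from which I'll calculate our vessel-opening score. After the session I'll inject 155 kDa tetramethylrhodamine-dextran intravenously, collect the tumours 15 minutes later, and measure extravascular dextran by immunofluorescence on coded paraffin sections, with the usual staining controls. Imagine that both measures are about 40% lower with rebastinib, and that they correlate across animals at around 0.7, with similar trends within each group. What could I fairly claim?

Gadopentetate is a small extracellular tracer that mice clear through the kidneys with a half-life of roughly tens of minutes, while 155 kDa dextran escapes mainly where vessels open enough to pass macromolecules. Some gadolinium will still be circulating when you inject the dextran, so could it affect the histology? It doesn't fluoresce in the rhodamine channel, wouldn't be recognised by your antibodies, and should wash out during processing. This standard dose is also far too small an osmotic load to open vessels appreciably, and both arms receive it. I'd let that go.

You could fairly claim that rebastinib reduces macromolecular leakage in these tumours, and that your MRI score detects the response and tracks an independent tissue measure. The similar trends within groups help, because they suggest the correlation isn't just two treatment clusters. With twenty mice, a correlation of 0.7 has a 95% interval of roughly 0.4 to 0.9, so it supports using the score as a non-invasive marker of leakiness and treatment response in this model.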